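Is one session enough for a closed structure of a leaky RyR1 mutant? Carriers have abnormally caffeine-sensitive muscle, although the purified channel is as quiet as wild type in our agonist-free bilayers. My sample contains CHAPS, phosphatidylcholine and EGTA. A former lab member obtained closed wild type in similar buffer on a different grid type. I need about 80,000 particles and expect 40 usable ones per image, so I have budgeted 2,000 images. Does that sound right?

What stands out is that you are putting a sensitized channel into CHAPS. That preparation can act as an activator even with lipid present and calcium chelated. Wild type may stay shut while a mutant with weakened closed-state contacts becomes mostly open. Your quiet bilayers cannot exclude this, and your budget assumes that every particle is closed. I would proceed as follows.

1. Record mutant and wild type with 2 mM ATP at 40 nM free calcium. This is the most informative test before booking. If the mutant is much more active, prepare for closed particles to be a minority.

2. Make fresh wild type with the same detergent, buffer, grid support and processing. The old map cannot separate genotype from preparation. Switching to nanodiscs would not remove the need for controls, since they can cause preferred orientation and the fluorinated detergents used to fix it also affect gating.

3. Classify a pilot of each sample. Judge states by the inner helices and gate radius, because a cytosolic shell that looks intermediate can sit above an open pore.

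4. Calculate images as N/(p × f), using the particle target N, usable yield p and fraction f of your rarest desired state. If a quarter were closed, you would need 80,000/(40 × 0.25) = 8,000. Add a margin, as the mutant may resolve less well.

5. If no usable closed class appears, try calcium-free calmodulin with both proteins and repeat the pilot. It can make both states accessible, but it need not shift the two proteins in the same direction.

6. Compare closed with closed and open with open. The largest mutation effects may be in the small closed class.

7. Check that open fractions rank like the stimulated recordings, without reporting them as physiological open probabilities.

The evidence here is thin, detergent is only the probable cause, and a disease mutant can remain closed. Let your pilot decide the booking.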